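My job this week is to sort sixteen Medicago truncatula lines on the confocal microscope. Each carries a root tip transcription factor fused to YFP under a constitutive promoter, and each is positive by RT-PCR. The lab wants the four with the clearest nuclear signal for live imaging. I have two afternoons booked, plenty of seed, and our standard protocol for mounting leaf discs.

Fluorescence depends on the fusion surviving, just as a band on a blot does. Leaf cells might transcribe this construct well and send the protein straight to the proteasome. I would then score good lines as dark, and more laser power would mostly give me autofluorescence.

The native gene works in root tips, so I will look there first. On the first afternoon I will image tips and leaves from three lines, with wild type for background. On the second I will rank all sixteen in the tissue that shows nuclei reliably, holding seedling age and settings constant. There is little evidence on how widely factors behave this way, so the leaves may turn out fine.

For dark leaves, I will incubate live protoplasts from the same line in 50 µM MG132 or DMSO alone and image at zero, two and four hours. Nuclei that light up only with MG132 would suggest degradation. No line gets dropped for dark leaves alone, and my final picks still need a complementation test.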